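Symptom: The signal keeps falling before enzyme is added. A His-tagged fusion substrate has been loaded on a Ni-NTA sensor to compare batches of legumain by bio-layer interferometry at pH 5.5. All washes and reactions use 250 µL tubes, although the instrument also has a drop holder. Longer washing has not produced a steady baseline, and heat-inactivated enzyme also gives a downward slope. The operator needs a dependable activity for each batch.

Cause: Acid weakens the tag's grip, and uncut substrate escapes into the tube. Further washing only loses more.

Remedy: Finish the run in 4 µL drops, where net loss essentially stops, probably because released protein rebinds.

1. Take a 30-second tube baseline, using reaction buffer and shaking at 2200 rpm.
2. Saturate the sensor in a drop, trying 14 µM substrate for 60 seconds.
3. Wash in a tube for 60 seconds, then move on even if the signal is falling.
4. Wash in a fresh drop for 30 seconds. Expect a level trace after the transfer shift.
5. Replace the drop with 4 µL of legumain in the same buffer.
6. Report −Δsignal/Δtime over the linear stretch at about 2 to 10 seconds, less the drop blank. Do not subtract tube drift.

Check: This behavior is known from only a narrow range of conditions, so confirm that inactive enzyme now reads flat for your whole measurement. Compare batches at equal loading and limit drops to about five minutes. Chelators or lower pH may require different capture chemistry.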